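How can a measurement rise when its subject hasn't changed? Consider a replication origin, where DNA copying begins. We gauge its strength from new DNA at one nearby site. Delete some intervening DNA, and that site moves up the signal peak, flattering the origin.

Or take fruit fly wings containing slow-growing mutant cells. For reasons still unknown, those cells cover more tissue in females. Collect extra females in your treated sample, and a useless treatment seems to help. The mechanisms differ, but both comparisons have changed what they sample.

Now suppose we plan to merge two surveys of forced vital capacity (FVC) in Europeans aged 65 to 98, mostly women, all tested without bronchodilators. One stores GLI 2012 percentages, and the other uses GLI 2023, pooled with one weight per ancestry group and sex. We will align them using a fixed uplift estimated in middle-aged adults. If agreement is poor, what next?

Ask whether the reference samples the same mixture at every age. If it doesn't, its curve will tilt toward the members who become commoner. Europeans, with the largest volumes, are our female flies, and moving into the oldest data is like climbing that DNA peak. This probably lifts the pooled predictions, so our uplift would flatter the oldest people in one survey and invent a difference between populations.

We can sex flies beforehand, but we can't resample a published reference, so we must convert person by person. A fit with constant group weights can absorb changing composition and run above all the earlier curves. At average height, GLI 2023 FVC passes the 2012 European value at about 78 in women and 91 in men. Beyond that, the adjustment must be downward.

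Drop the uplift. Multiply each old percentage by that person's old prediction divided by their new one. Then compare the surveys again under GLI 2012 Other, which retains the original age trajectory, and report both analyses if they disagree.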